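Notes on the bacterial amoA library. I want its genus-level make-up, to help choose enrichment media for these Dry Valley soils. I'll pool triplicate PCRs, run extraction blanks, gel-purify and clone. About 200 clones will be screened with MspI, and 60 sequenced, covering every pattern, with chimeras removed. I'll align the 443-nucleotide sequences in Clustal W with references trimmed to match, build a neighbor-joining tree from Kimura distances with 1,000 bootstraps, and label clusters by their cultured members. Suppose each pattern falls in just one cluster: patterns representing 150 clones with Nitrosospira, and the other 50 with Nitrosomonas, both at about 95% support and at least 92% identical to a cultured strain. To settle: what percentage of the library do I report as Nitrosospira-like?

MspI screening sorts the clones into patterns, and sequencing gives each pattern an identity. Since every pattern was sequenced and falls in just one cluster, its unsequenced clones can take the same label. The denominator is therefore all 200 screened clones, because the 60 sequenced were chosen to cover the patterns.

Neighbor-joining groups sequences by corrected pairwise distances. Could that algorithm or the Kimura model have created the two clusters? Such choices matter mainly for short internal branches and highly diverged sequences. Here each clone type is within 8% of a cultured strain, where distance corrections are small, while amoA from the two genera typically differs by roughly 20–30%. Direct similarity thus supports the same assignments as the tree, which also has about 95% bootstrap support. Another method might rearrange the tips but is very unlikely to move clones between genera.

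I will report 75% of the library (150/200) as Nitrosospira-like and 25% (50/200) as Nitrosomonas-like, and give priority to enrichment media suited to Nitrosospira.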